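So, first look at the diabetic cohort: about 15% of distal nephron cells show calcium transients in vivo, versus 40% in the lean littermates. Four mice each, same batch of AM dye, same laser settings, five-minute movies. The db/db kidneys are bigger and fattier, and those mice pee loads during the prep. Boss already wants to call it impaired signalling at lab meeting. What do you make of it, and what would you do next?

I wouldn't call it impaired signalling yet. The difference may be real, but my first suspicion is that you detect transients less well in the db/db kidneys. The same dye and laser settings don't guarantee the same signal: fat and thicker overlying tissue cost you light, and AM loading can differ with dye access, tubular flow and extrusion. Small events then drop below threshold and cells get scored as silent.

If you are counting collecting duct cells, check how the dye went in. Rhod-2 AM injected under the capsule barely labels them, probably through poor access, so use tubular or interstitial micropuncture. Even then loading can be patchy, making the percentage of active cells unreliable.

The next candidate is the state of the animals. Mice with an osmotic diuresis dry out quickly under anaesthesia, and obese mice are harder to anaesthetise and ventilate consistently, so perfusion may be poorer. Tubular flow can also change calcium activity directly, which would be real biology but not necessarily a defect in the cells. Higher flow tends to raise collecting duct calcium, though, so diuresis alone would predict more activity there.

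Start with the movies you have. Compare resting brightness above background, noise and imaging depth, then rescore blind using cells matched for signal quality and segment. A good quick test is to add noise to the lean traces until they match the db/db ones and see whether 40% falls towards 15%. Plot one point per mouse, since your n is four per group.

In the next animals, finish each recording with a positive control, such as locally applied ATP, and report spontaneous event frequency among cells that respond. If few db/db cells respond, ionomycin will help separate poor loading from a receptor problem. Record blood pressure, glucose, urine output and luminal diameter, hold temperature at 37 °C, and give warm saline at roughly 10 ml/kg/h, adjusted for urine losses. Image at matched depths and for ten minutes, if the signal stays stable, so that infrequent firing isn't mistaken for silence.

If the gap survives, test lean mice made diuretic with mannitol to see whether flow explains it. If loading stays unequal, move to isolated tubules with Fura-2 or a genetically encoded indicator. For lab meeting, I'd say: "We detect fewer active cells in db/db mice, and we're checking loading and fluid status before attributing it to signalling."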